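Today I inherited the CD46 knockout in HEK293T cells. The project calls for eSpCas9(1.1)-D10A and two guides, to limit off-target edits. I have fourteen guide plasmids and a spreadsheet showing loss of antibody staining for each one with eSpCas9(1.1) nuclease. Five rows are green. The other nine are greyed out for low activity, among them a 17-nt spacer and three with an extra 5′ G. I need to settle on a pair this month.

My instinct is to combine green rows, but what did that sheet measure? The nuclease needs both HNH and RuvC to cut, whereas D10A uses only HNH. A strong partner might also carry a weak one. The explanation is unsettled, but a grey guide could belong to my best pair, so neither colour nor spacer length justifies dropping it.

I will therefore start from all fourteen and list the opposite-strand, PAM-out pairs within about 100 bp, with several partners per guide where possible. Each pair goes in with eSpCas9(1.1)-D10A in three independent transfections, at constant total DNA. I need non-targeting and single-guide controls too, although single nicks should give too little knockout to rank anything.

My score will be (day-10 CD46-negative fraction − background) / day-3 transfected fraction. A guide leaves only if all its pairs clearly trail. Then I will repeat the leaders and sequence across both nicks.

I should not count on rescue, since the evidence covers few targets. Any guide whose extra G mismatches the target will have to prove itself in my pairs.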